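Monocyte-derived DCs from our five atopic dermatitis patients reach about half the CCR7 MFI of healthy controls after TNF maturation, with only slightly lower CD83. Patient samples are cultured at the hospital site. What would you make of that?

My first suspicion is a site effect, if your controls are cultured in your own lab, because disease and location are then completely confounded. Ask whether both sites wash out IL-4 before adding TNF. Even a little leftover IL-4 can hold down TNF-induced CCR7 while largely sparing CD83, which would fit your pattern. TNF alone gives partial maturation, so differences in TNF activity, serum lot, cell density or time from blood draw could also plausibly halve CCR7. Compare the actual recipes too, since PGE2 at only one site would raise CCR7 considerably.

Staining is the next candidate. CCR7 is sensitive to staining temperature, fixation and transport, and MFIs from different cytometers aren't directly comparable. Look at your existing histograms first, and compare CCR7 within live CD83-positive cells. If the gap disappears, you mainly have fewer mature cells. If both groups sit near the FMO, a twofold difference may mean little.

It could also be real, since monocytes can carry over effects of inflammation or treatment, particularly systemic steroids. Check medication and severity, though five patients won't separate those influences.

The quickest test is to split blood from two or three healthy donors between the sites, culture it as usual, and stain everything together on one cytometer. If the hospital cultures come out lower, standardize reagents and handling, including two or three washes before maturing in GM-CSF and TNF without IL-4. For the definitive comparison, freeze patient and control PBMCs after matching delays and differentiate them side by side. If samples can't leave the hospital, recruit and culture controls there.

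In that run, include immature cells, TNF alone after IL-4 washout, and TNF with IL-1β, IL-6 and 1 µg/mL PGE2. Rescue by the cocktail would suggest reduced TNF responsiveness, whereas a persistent gap would suggest a broader problem inducing CCR7. If the difference survives, a CCL19 transwell assay will tell you whether it matters functionally.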